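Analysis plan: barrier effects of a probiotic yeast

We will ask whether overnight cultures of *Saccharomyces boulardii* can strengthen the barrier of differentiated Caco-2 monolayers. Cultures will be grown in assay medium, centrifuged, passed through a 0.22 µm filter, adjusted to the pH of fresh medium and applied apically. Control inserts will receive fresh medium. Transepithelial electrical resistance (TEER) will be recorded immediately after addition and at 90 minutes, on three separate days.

TEER will be the primary outcome. It would be unsuitable with live yeast on the monolayers, since they raise resistance nonspecifically for about six hours, possibly by accumulating on the surface, and can conceal opening junctions. That design would require tracer flux. Our filtration removes the yeast cells, so resistance can be interpreted normally.

We will subtract the blank insert's resistance, divide each 90-minute value by its starting value, and compare treatment with control, using day as a blocking factor. A reliably higher ratio in treated inserts will support tightening.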